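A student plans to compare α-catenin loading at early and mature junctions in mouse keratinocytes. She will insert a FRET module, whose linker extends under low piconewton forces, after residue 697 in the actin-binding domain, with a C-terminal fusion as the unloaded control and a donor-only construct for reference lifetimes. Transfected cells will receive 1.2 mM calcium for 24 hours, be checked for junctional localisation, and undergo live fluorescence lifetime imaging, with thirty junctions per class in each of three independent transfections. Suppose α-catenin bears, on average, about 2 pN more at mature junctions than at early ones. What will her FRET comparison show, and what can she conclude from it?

Donor lifetime responds to the distance and orientation between fluorophores. An extra 2 pN within the linker's working range should lower FRET, perhaps by roughly several percentage points, but anything else that rearranges the module can contribute as much.

The insertion site makes that a serious possibility. Residue 697 lies in the first helical segment of the actin-binding domain, a region that rearranges when the domain engages F-actin. Actin engagement and molecular packing change as junctions mature, so the fluorophores may be reoriented or constrained differently in the two classes even at equal load. The insertion could also alter actin binding. Junctional localisation would not reveal this, because recruitment depends on the N-terminal interaction with β-catenin.

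If there were no tension difference at all, the internal sensor could therefore still shift while both controls stayed flat. The C-terminal fusion lacks the insertion site's constraints as well as its load, and the donor-only construct cannot report donor-acceptor geometry. Denser packing could also add intermolecular FRET, masking extension, which the C-terminal fusion would only partly capture.

She may well see lower FRET at mature junctions, but the structural contribution could exaggerate, cancel or reverse the effect of 2 pN. She could conclude that the sensor's state differs, but could not attribute that difference to loading. That requires a force-insensitive module at the same site, a check of intermolecular FRET using co-expressed donor-only and acceptor-only constructs, and acute relaxation of actomyosin. A difference that persists after relaxation, or appears with the force-insensitive module, would point to conformation or packing.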